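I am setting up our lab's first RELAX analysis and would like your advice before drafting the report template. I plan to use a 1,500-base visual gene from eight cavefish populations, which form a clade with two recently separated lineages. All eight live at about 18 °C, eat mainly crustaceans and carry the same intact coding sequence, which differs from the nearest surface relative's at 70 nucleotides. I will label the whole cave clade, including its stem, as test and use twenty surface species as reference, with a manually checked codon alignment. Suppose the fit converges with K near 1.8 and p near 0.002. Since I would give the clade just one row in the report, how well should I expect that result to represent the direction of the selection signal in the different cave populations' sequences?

A single K could misrepresent a clade if its branches carried opposing signals, with intensification in one lineage masking relaxation in the other. Similar temperatures and diets would not exclude that, since selection on a visual gene could differ for other reasons.

The sequences do exclude it here. All eight populations carry the same coding sequence, so there are no differences from which opposing signals could arise. Branches within the clade should have estimated lengths at or near zero and contribute almost nothing to K. Independent arrival at an identical 1,500-base sequence is far less plausible than shared inheritance, so the informative cave changes belong to the stem, which all eight share.

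A pseudogene in one population cannot be skewing the fit, because the shared sequence is intact. Misalignment and a failed optimization are unlikely given the manual check and convergence. The 70 differences are divided between the cave stem and the surface relative's lineage, so the stem may hold only a modest number of substitutions. That limits the precision of K, but does so equally for every population.

The result should therefore represent the direction of the signal in all eight sequences equally well, and one row is appropriate. This is close to certain, because it follows from their identity. A K near 1.8 with p near 0.002 supports intensified selection relative to the surface reference, which can reflect stronger purifying selection, stronger positive selection or both.

Keep the planned analysis and the single row, describing it as intensification inferred on the shared stem of eight populations with an identical sequence, so that it is not read as eight independent findings or a measurement of present-day selection.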